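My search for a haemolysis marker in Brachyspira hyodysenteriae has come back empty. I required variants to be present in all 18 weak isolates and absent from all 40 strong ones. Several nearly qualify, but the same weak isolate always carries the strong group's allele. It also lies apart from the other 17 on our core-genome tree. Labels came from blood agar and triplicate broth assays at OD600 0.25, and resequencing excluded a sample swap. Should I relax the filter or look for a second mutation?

Before doing either, measure that isolate's haemolysis in a denser culture. Certain strains give weak plate zones and low lysis at OD600 0.25, yet perform like a strong reference by about 0.55. They can carry the usual strong alleles, and a single one labelled weak is enough to defeat your filter. Your triplicates never examined that stage of growth.

1. Set up independent cultures of the outlier, one of the 17, a strong reference and an established weak control.
2. Take supernatants from each at OD600 0.25 and 0.55, staying within about 0.05. Check with pilot growth curves that these give early and later harvests in your system. The upper value is provisional, so continue beyond it if activity has not levelled off.
3. Measure haemoglobin release from washed sheep erythrocytes, including wells with sterile broth and with detergent. Percentage lysis is 100 × (sample absorbance − broth absorbance)/(detergent absorbance − broth absorbance). Dilute the supernatants if saturation could conceal a difference.
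4. Analyse the two densities separately, comparing each isolate with the reference and correcting for multiple comparisons. Look at whether each shortfall clearly exceeds the variation among controls.
5. If the outlier reaches the reference, reclassify it as strong in capacity and mark it density dependent. If it falls clearly short both times, it remains weak, and a separate genetic cause is worth pursuing.
6. Extend the test to the remaining weak candidates, which are unresolved on early data alone. Then rerun your search, once including and once excluding any marked isolates.

There is too little evidence to predict which way your outlier will go. Resist moving it because of its alleles, since you would be using the markers to define the trait they are meant to predict. Even perfect separation needs cautious interpretation, because variants shared by one weak lineage may only mark common descent.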